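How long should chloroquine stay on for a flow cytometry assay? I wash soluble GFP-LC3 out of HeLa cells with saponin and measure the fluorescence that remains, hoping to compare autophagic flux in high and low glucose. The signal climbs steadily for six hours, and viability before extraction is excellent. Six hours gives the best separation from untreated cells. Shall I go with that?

Best answer: Let autophagy-null cells set your cutoff. Chloroquine can attach LC3 to other membranes, which also survive saponin, so a steady rise proves little. Repeat the time course in both media alongside FIP200 knockouts carrying the same reporter, after confirming that they lack autophagy. Subtract vehicle fluorescence from drug fluorescence within each line. Treat long enough to impair lysosomes and give a reproducible parental increase, but stop before the knockout responds, even if the block is partial. Verify one shared time directly. If none qualifies, try another dose or inhibitor.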